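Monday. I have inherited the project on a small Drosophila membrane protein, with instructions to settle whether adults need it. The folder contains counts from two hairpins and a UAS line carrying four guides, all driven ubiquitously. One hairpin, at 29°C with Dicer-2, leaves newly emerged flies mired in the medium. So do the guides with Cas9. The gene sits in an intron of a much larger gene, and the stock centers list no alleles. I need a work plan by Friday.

My first instinct is to count two techniques as confirmation. But getting mired is something almost any feeble fly does. Boosted RNAi might be toxic while Cas9 cuts elsewhere or disturbs the host gene, and the vials would look identical.

So I need inherited nulls. I'll cross the guide line to nos-GAL4 with UAS-Cas9, set up a few dozen founders, and sequence for two independent frameshifting deletions of essential sequence. I must check that the host gene's exons and expression remain intact.

Then I'll score trans-heterozygotes at 29°C against siblings and control crosses. I'll invert vials before eclosion, or I could mistake buried adults for developmental deaths.

If the nulls are stuck too, I'll try rescue and claim a requirement. If they walk, compensation is still possible, so I'll run the hairpin and guides separately in null and wild-type backgrounds. Protection would favor compensation, while continued immobility would convict that particular reagent. Even healthy nulls could hide subtler defects.

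On Friday I can only say that the reagents cause immobility and the requirement is unconfirmed.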